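Calibrations tend to pass off one material's habits as universal. Today's reading concerned nanodiscs, tiny membrane patches whose lipids gel under pressure. A curve measured on empty discs can declare a protein-bearing disc gelled while it is still fluid, probably because the protein keeps nearby lipids disordered. The boundary has to be located in the loaded discs themselves.

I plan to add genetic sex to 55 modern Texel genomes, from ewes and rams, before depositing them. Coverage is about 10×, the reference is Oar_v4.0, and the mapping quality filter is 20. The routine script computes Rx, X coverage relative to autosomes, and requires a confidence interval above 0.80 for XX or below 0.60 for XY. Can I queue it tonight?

I too would be assigning states from a chart drawn for something else, and inheriting its idea of where they lie. The human data behind those thresholds are my empty discs, and these sheep are the loaded ones. Their offset is a separate empirical fact, perhaps due to incomplete assembly: females lie near 0.74 and males near 0.42, even at good depth. I would deposit ordinary ewes as sex unknown.

Tonight I will compute only the ratios and intervals. Tomorrow I will plot them, confirm two clusters about twofold apart, and choose cutoffs between them. I will start with XX for lower 95% bounds above 0.65 and XY for upper bounds below 0.50, and leave anything else undetermined.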